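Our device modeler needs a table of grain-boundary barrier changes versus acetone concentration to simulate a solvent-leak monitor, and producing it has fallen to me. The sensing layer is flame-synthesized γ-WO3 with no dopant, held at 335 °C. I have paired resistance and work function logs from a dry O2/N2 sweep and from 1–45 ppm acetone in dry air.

I cannot assume the oxygen sweep converts resistance into barrier height. On this oxide, R versus φ can double back, possibly through molecular oxygen adsorption, though that is unproven. Unless both rise reversibly with oxygen and ln R is linear in φ, I will leave that sweep unfitted. The constant-oxygen acetone data may still follow ln(R/R_air) = Δφ/(mkT), making their slope the better guide. Because proportional dipole shifts could hide in that slope, the modeler will get barrier changes, mkT·ln(R/R_air), over a range of plausible m.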